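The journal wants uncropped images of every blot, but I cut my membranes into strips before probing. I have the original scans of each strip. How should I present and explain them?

Submit the full original scan of every strip and state that the membranes were cut before probing. This is common practice, and "uncropped" generally means everything you imaged.

Make a supplementary PDF with one page per figure, unless the journal specifies another format. Show each strip with its edges visible where captured, including lanes you left out of the paper. Arrange strips from the same membrane in their original order, with clear gaps so that nobody mistakes them for an intact blot. Label the figure panel, antibody, samples and marker sizes, and box the region you published. Indicate which loading control belongs to which membrane.

If the ladder was imaged separately, show that image alongside or label the overlay. Keep any contrast adjustment linear and uniform, and have the untouched files ready, including those for quantified replicates.

In the methods and legend, write something like: "Membranes were cut horizontally before antibody incubation to detect proteins of different sizes from the same gel. Uncropped scans of all strips are shown in Supplementary Figure X."

Tell the editor the same in your cover letter. If a strip is very narrow or lacks markers, you may be asked for evidence of antibody specificity. An existing full-length blot often satisfies this, or you can run one with a representative lysate, labeled as a separate validation.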